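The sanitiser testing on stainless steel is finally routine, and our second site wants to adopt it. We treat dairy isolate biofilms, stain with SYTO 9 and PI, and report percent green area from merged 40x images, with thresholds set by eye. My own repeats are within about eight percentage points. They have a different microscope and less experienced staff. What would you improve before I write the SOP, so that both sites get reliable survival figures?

The biggest improvement would be to base survival on viable counts, with imaging as supporting evidence. Green area reflects membrane integrity, which sanitisers affect differently, and it can't resolve the 3 to 5 log reductions that matter.

For counts, neutralise at a fixed contact time (Dey-Engley broth is usual, but validate it), recover cells by standardised vortexing and sonication, and report log reduction in CFU/cm² against water-treated coupons.

For imaging, I'd make these changes in order:

- Replace thresholding by eye with one shared Fiji macro on raw, separate channels. Report PI-negative area as a percentage of total stained area, plus total coverage to reveal detachment.
- Include untreated, alcohol-killed and stained sterile coupons in every run. Derive thresholds from these by a written rule, since intensities won't transfer between microscopes.
- Lock illumination, exposure and gain at each site, avoiding saturation and capturing red first.
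- Image ten predetermined fields on each of three coupons, across three independent runs. Average fields within each coupon.
- Specify steel finish, biofilm age, rinsing, dye concentrations and staining time, with example images for new staff.
- Treat the PI-negative percentage as an upper limit on survival, unless extracellular DNA is turning intact cells red. Cells that lose their nucleic acids can keep a SYTO 9 rim and look live at 40x. This may not hold for your isolates, so check once per sanitiser, ideally by structured illumination, counting hollow green rings as damaged.

Before finalising, have both sites analyse the same files, then test coupons from one batch, including a partial kill. That separates analysis differences from handling and optics. Agree acceptance limits beforehand, perhaps 0.5 log and ten percentage points. If imaging still disagrees, compare sites on counts alone.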